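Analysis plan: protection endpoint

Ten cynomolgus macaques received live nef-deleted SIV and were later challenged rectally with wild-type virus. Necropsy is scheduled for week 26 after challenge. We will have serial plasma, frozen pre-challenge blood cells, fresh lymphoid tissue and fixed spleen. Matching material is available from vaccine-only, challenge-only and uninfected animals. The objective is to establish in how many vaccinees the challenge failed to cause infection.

PCR will not decide this endpoint alone, because virus that entered and was then suppressed may be undetectable by week 26. We will also use Nef, the protein the vaccine lacks, as a marker of infection.

1. Run vaccine-specific and challenge-specific PCR on serial plasma, tissue DNA and cell-associated RNA, reserving viable cells. Compare anti-p27 titres before and after challenge. Flat titres will not exclude infection.

2. Confirm that the vaccine's deletion is unrepaired, and omit any Nef peptide it could encode. Otherwise the marker is invalid.

3. In every animal, stimulate mesenteric lymph node cells for about 14 hours with Nef 15-mers overlapping by 11 residues, at 5 µg/ml, with costimulation and a secretion inhibitor. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

4. For each cytokine combination, subtract the medium-only percentage from the stimulated percentage. Begin with a 0.01% cutoff, raising it if events are few or negative controls exceed it. Vaccine-only animals will be the main controls, supplemented by pre-challenge cells.

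5. Stain spleen with an antibody specific for wild-type Nef. Score blind against uninfected, vaccine-only and challenge-only sections, recording diffuse signal as well as foci. Negative staining will not cancel a T cell response, since memory can outlast antigen.

6. Report four groups separately:
- **Overt superinfection** requires confirmed challenge viraemia.
- **Probable controlled or cleared infection** requires reproducible Nef-specific T cells, Nef staining or trace challenge nucleic acid without viraemia. Concordant assays strengthen the call.
- **No evidence of infection** requires valid negatives in all challenge-specific assays and no antibody boost.
- **Indeterminate** covers otherwise negative animals with missing or borderline data.

Evidence for these markers is limited, and their sensitivity and specificity are unknown, so we will show the control values. We will neither interpret traces as ongoing replication nor claim that negatives prove sterilising immunity.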